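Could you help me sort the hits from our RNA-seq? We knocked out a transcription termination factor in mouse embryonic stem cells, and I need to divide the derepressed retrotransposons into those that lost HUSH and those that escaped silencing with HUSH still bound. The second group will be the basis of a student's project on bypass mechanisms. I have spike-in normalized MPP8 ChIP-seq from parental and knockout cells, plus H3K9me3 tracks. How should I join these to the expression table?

Hold off on the join, because MPP8 cannot tell you which elements kept HUSH. It also binds chromatin independently of the complex, notably at TRIM28-bound LTR elements, where its signal can rise as HUSH leaves. Your student could end up studying bypass of a complex that is no longer there.

1. Obtain ChIP-seq for TASOR, the defining HUSH subunit, in both parental and knockout cells. This matters most. Tag the endogenous gene if you can, as the antibodies are problematic.

2. Label parental peaks as carrying both TASOR and MPP8 or MPP8 alone. Only the former count as HUSH targets. H3K9me3 is a poor filter, since many TASOR sites lack it and many MPP8-only sites have it.

3. Add TRIM28 occupancy, and divide the targets by TRIM28, H3K9me3 and repeat family. Keep LINE-1 apart from LTR elements so that opposing changes do not cancel.

4. Compute log2(knockout/parental) from normalized signal for each protein in each group.

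5. Examine the MPP8-only peaks. A gain there that coincides with TRIM28 points to an effect outside HUSH.

6. Now join the expression table, assigning elements by TASOR. Those with falling TASOR belong under HUSH loss, even when MPP8 climbs. Only those that retain TASOR are bypass candidates.

7. Immunoblot and co-immunoprecipitate the subunits. Preserved abundance and association would support a targeting defect. Blot for LINE-1 ORF1 as a functional check.

Until TASOR data arrive, label your column "change in MPP8 binding" and mark HUSH status at TRIM28-bound elements as unresolved. The evidence for this discrepancy comes from one cell type and offers no correction factor, so your own paired profiles must show how far it applies to this knockout.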